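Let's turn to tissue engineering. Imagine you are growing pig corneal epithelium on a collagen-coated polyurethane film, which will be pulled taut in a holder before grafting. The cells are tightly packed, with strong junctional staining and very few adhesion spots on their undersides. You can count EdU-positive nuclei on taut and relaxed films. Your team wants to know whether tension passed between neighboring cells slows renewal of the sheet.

Follow the force. It enters through the cells' grip on collagen, where it can switch on focal adhesion kinase even if you see almost no adhesions. That enzyme, FAK, is an accelerator. If junctions press the brake simultaneously, taut and relaxed films may look identical.

To see the brake, disable the accelerator first. Give taut and relaxed cultures a FAK inhibitor, beginning two hours before mounting and continuing to the end. Try 10 µM PF-573228, then find the lowest effective dose that leaves cells attached and cycling. Include vehicle pairs. Crucially, run your control and α-catenin knockdowns in the inhibitor too, where there is an effect to lose.

Hold the tension for eight hours, labeling during the final two. Take the log of the taut-to-relaxed EdU ratio in at least four preparations. If the drug turns it negative and α-catenin knockdown brings it back toward zero, you have evidence for junctional restraint.

Will cornea behave this way? Results elsewhere are inconsistent, so test whether mounting actually raises FAK phosphorylation and whether your dose stops it.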